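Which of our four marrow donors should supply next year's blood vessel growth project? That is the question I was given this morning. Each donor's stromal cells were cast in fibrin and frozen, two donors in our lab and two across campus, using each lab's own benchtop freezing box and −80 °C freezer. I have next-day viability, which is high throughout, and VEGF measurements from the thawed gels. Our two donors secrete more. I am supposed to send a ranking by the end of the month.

Sorting by VEGF would be easy, but donor and freezing box change together. Boxes with identical ratings can differ by a factor of about three in cooling time. Overly fast cooling could depress secretion while leaving next-day viability intact, so I might end up ranking the boxes.

I need both cooling curves first. At each site I will log a probe in a vial of freezing medium through about four runs, copying the original load, starting temperature and shelf. I will calculate the rate as 30 °C divided by the minutes from −10 to −40 °C, and look for roughly 1 °C/min.

I will also follow thawed gels to 96 hours beside unfrozen ones, watching for late death, stalled growth and weak VEGF accumulation. Cell totals must come from density times gel volume, because fibrin can shrink.

Different curves would not prove that cooling caused the gap. To settle that, I would freeze new gels from all four donors together in one verified box and rank those. Until then, I will compare donors only within each site.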